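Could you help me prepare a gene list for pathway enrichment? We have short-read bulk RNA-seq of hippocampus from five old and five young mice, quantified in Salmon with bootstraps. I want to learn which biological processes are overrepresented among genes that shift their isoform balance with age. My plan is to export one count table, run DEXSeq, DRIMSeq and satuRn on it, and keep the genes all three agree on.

Your intersection would be capped by satuRn, which finds little with five mice per group, leaving almost nothing to test for enrichment. Build the list with diffSplice in edgeR 4.6 or later, which offers much more power while controlling false discoveries.

First remove the excess variance caused by reads that match multiple isoforms. Load the bootstraps with catchSalmon and take `catch$counts / catch$annotation$Overdispersion`. Make a DGEList carrying gene identifiers, then run filterByExpr, normLibSizes, glmQLFit and diffSplice on the age coefficient. Take genes from topSplice with Simes P-values, and use all tested genes as your enrichment background.

For second opinions, you need two tables. DEXSeq's gene-level test needs the divided one, as would limma, because raw estimates can push DEXSeq's false discovery rate to several times the nominal level. Keep raw estimates for satuRn, whose rankings deteriorate after division. Drop DRIMSeq, which division does not rescue.

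Not every lab sees the same pattern, so before enrichment, confirm that your diffSplice t-test P-values are roughly uniform apart from a spike near zero.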